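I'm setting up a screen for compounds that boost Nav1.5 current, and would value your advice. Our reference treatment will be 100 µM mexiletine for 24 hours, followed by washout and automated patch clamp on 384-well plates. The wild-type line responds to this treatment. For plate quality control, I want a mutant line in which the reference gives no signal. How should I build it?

A negative control has to be insensitive to the particular action you are scoring. Mutants called "drug-resistant" usually got that label from one assay, and the same molecule may rely on different contacts when it acts on another state of the protein.

Here the customary resistant mutant, F1760A, was defined by acute block. Its current still rises after a day in mexiletine, so your negative wells would read positive and you could discard good plates.

Build Y1767A first. It essentially abolishes this enhancement, probably because the drug uses that tyrosine while channels are being trafficked. The evidence is limited, so validate the line beside wild type, with matched drug and vehicle wells, thorough washout and a holding potential near −140 mV. Accept it if baseline current is readily measurable and its treated-to-vehicle current density ratio stays near one while wild type's rises.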